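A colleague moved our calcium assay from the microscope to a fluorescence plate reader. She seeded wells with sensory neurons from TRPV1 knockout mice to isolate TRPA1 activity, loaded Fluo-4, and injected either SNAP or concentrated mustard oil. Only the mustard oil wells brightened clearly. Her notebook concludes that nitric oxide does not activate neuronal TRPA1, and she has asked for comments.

That conclusion is premature on any instrument. Without TRPV1, neurons can lose nearly all TRPA1 responsiveness to SNAP while remaining responsive to mustard oil.

Add wildtype wells acutely blocked with 1 µM BCTC, with and without 100 µM AP-18. Also pretreat some knockout wells for ten minutes with 100 µM forskolin and 50 µM m-3M3FBS. A spared, AP-18-sensitive signal plus knockout recovery would indicate weakened TRPA1.

This effect is thinly documented and varies with agonist and laboratory, so pilot it, checking well amplitudes and imaged responder counts.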